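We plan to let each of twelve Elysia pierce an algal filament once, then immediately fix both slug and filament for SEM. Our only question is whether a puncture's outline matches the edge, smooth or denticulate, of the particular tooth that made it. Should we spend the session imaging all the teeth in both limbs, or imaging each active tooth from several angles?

Picking one structure out of many is risky when it is meant to represent the others, because any differences among them vanish from the record. That matters in Elysia taxonomy: a radula with a smooth active tooth can have denticles farther down, and the animal gets mislabelled.

That error needs a step from the tooth to the whole animal, and your question takes no such step. With immediate fixation, the active tooth is the one that made the hole. Denticles on any other cannot have shaped it.

Choose the second option. Image the full edge of each active tooth from several angles, and pair those views with its puncture.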